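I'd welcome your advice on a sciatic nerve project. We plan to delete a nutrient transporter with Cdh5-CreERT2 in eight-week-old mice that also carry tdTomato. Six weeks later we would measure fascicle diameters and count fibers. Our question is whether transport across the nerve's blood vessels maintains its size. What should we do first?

Start by looking at the perineurium, which this driver also targets in dorsal skin. Losing the transporter there could masquerade as a vascular effect. After your usual induction, examine thick nerve sections stained for CD31 and neurofilament on a confocal microscope, looking for tdTomato-positive, CD31-negative sheaths around fascicles. Bright vessels without such sheaths make perineurial deletion unlikely, so proceed as planned. If sheaths are labeled, ascribe changes to "Cdh5-expressing cells" and assay the transporter in them. Should they express and lose it, add an endothelial driver shown to spare them.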